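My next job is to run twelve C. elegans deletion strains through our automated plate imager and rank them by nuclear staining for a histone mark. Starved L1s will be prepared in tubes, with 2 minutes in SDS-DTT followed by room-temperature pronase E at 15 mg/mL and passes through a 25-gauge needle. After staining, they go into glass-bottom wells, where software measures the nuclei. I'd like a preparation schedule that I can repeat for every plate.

The convenient schedule would be one digestion time, worked out on wild type. Its flaw is that the imager would report poorly opened larvae as low in the mark. Strains may need anything from around 7 minutes to around 30. That rests on casual observation, but it could scramble my ranking, so I'll test it.

First I'll run coded duplicate pellets of all twelve strains and wild type on two days, in groups small enough to watch. Age, reagents and shearing will match, as will packed volume, capped at 40 µL. Bigger pellets are suspected of digesting sooner, so one strain gets an extra, larger pellet. If it behaves differently, I'll be strict about volume.

From about minute 5, I'll sample 1–2 µL every few minutes at the dissecting scope, allowing half an hour. Once broken worms and loose cells (dust, at 100x) start becoming more common, I'll log the time and add 900 µL of L15-FBS per 100 µL of pronase. That produces larvae I can stain. Whether it does better than a timer is an open question, but looking is cheap.

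Before trusting the software, I'll verify internal staining with a control antibody in each strain and make sure my target cells survive, especially any in heads or tails, where cells are sometimes lost. One strain is known to have resisted digestion altogether. If an essential one of mine keeps doing so, I'll try an independent construction of that genotype, with no assurance that it will help.

The software will subtract background and divide each target nucleus by a neighboring reference nucleus. I can't assume this corrects for digestion, so I'll see whether the ratio stays level in short and long digests of one strain.

The plates get a fixed time, with spot checks, only if all pilot times match. Any strain differences or scatter among duplicates means I watch every tube.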